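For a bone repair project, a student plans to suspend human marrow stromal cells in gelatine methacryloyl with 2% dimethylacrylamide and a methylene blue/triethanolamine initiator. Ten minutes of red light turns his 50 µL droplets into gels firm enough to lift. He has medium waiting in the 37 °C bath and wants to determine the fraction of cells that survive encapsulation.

**1. Are the cells safe once the droplets are firm, provided he rinses immediately?**

No. Only a minority of the double bonds need react to form a gel, so most dimethylacrylamide may still be loose inside. It takes time to diffuse out, and warm medium greatly increases its toxicity in the meantime.

**2. What should he do instead?**

He should remove the monomer before warming the cells. That means adding fresh cells to cooled, still pipettable ink, curing at 4 °C, and washing once or twice at 4 °C, allowing ten minutes and 3 mL per droplet each time. He then changes the medium and incubates.

**3. What must he verify after switching?**

He must measure stiffness and use the same cooling period every time, because prechilled gels sometimes end up stiffer. A droplet without cells should withstand an hour at 37 °C, showing true crosslinking. Since the benefit is unproven in marrow cells, he also needs a cold-tolerance check and viability counts on days 0, 1 and 7 against a room-temperature control.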